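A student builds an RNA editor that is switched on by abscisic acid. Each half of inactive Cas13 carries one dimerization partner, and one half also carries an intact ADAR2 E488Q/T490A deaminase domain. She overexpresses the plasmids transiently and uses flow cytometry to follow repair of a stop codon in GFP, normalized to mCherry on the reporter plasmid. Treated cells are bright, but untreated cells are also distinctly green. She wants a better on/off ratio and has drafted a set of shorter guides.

Question 1. Why might the new guides disappoint her?

Answer. The inducer recruits an enzyme that is always active. When overexpressed, hyperactive ADAR2 can restore the reporter with no guide, and the targeting guide typically adds only slightly to that background. Shorter spacers may also sacrifice induced editing.

Question 2. How can she locate the background?

Answer. At matched deaminase expression, she should measure reporter alone (R), reporter plus the deaminase-bearing half (A), that mixture plus guide (G), and the complete system untreated (D) and treated (L). A−R estimates unguided editing, G−A the guide's share, and D−G spontaneous reassembly. These estimates are approximate because components interact. She needs her own measurements, since the expected ranking rests on limited reporter evidence.

Question 3. What should she change if (A−R)/(D−R) is large?

Answer. She should compare wild-type, E488Q and E488Q/T490A domains, choosing the highest L/D that gives sufficient editing. Her present variant tends to increase both induced signal and leak. Spacer optimization comes afterward, with and without inducer.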